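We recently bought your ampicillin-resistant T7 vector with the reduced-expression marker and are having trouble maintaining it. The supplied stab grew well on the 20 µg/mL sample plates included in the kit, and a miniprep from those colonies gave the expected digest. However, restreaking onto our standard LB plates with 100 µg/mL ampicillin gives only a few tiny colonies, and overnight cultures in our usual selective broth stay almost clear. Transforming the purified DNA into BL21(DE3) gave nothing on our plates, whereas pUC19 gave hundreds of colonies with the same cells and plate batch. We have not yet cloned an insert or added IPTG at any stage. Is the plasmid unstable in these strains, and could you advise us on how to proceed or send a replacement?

Your plasmid is very likely fine, but it needs ampicillin at 20 µg/mL rather than 100 µg/mL, in both plates and broth. The reduced-expression marker makes much less beta-lactamase than a conventional one, so your standard concentration inhibits even cells that carry the vector. pUC19 makes plenty of the enzyme, which is why your control grew. Good growth on the kit plates and the correct digest give no reason to suspect instability, so you should not need a replacement.

We suggest proceeding as follows:

1. Prepare LB plates and broth with 20 µg/mL ampicillin, which is 200 µL of a 100 mg/mL stock per litre. Cool the agar to about 50 °C before adding it, store the plates at 4 °C and use them within about two weeks.

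2. Restreak from the stab or a kit plate, grow a single colony and make a glycerol stock. Avoid the tiny colonies from the 100 µg/mL plates, as they may carry mutations that raise resistance or copy number.

3. Transform BL21(DE3) with 10 to 50 ng of your verified miniprep. Allow a full hour of recovery in SOC at 37 °C before plating, so that resistance has time to develop.

4. Plate a no-DNA control on the same batch. You should see colonies from the vector after overnight incubation and none on the control. If the control grows, remake the plates with fresh ampicillin.

5. Keep to 20 µg/mL for cloning, starters and expression cultures. It helps to label these plates clearly, since a ligation spread on a standard plate will look like a cloning failure.

If you have a spare kit plate, spread half of the transformation on it. Growth on that plate alone would point to the ampicillin concentration in your new batch. Should both remain empty while pUC19 still transforms well, try a fresh miniprep, and if that also fails, send us your lot number and digest image so that we can look into a replacement.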